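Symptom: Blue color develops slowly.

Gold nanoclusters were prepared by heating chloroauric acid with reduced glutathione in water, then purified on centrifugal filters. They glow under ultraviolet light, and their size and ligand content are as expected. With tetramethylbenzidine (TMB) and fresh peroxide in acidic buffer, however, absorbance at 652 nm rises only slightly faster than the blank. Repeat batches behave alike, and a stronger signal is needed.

Remake the clusters, adding NaOH to about pH 10 before heating. Start with seven equivalents per gold, confirm the pH, and heat at 70 °C for 24 hours. The unadjusted mixture sits near pH 2 and yields roughly one-thirtieth of the activity, a loss that size and ligand measurements do not reveal. Keep the TMB assay near pH 3, since neutral buffer slows it. Evidence for the size of the gain is limited, so compare blank-corrected initial slopes for old and new batches at equal gold concentration.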